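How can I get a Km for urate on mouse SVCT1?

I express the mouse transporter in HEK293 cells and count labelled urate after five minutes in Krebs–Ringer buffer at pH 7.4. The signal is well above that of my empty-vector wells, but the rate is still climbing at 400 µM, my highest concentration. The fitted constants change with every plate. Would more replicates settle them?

Replicates cannot replace the missing top of the curve. You need millimolar urate, which dissolves poorly at neutral pH but is workable to 1.5 mM at pH 10.

Expect mouse SVCT1 to take up about as much urate in five minutes at pH 10 as at pH 7.4. Roughly half the urate becomes dianion there, but discounting for that and for cell stress can underestimate activity more than twofold. The tolerance is unexplained and rests on limited evidence, so confirm it first.

1. Measure 10 µM labelled urate at both pH values with sodium matched, using 20 mM CAPS for pH 10 only. Check that uptake is linear with time and the cells stay intact.
2. Divide counts per milligram of protein per minute by counts per microlitre of medium to obtain clearance. Subtract the empty-vector value at each pH.
3. If the alkaline-to-neutral ratio is near one, with a reasonably narrow confidence interval, run the whole series at pH 10. Otherwise, report neutral clearance.
4. Multiply clearance by concentration, fit v = Vmax × S/(Km + S), and label the constants as pH 10 values.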